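When does "not seen" mean "not there"? Structural biologists usually recognise peptide β-sheets by an X-ray scattering peak at 4.8 Å. Certain fibrils are built of these sheets and still lack the peak, perhaps because their strands pack obliquely. The honest report is that one signal is absent, with the sheets left for another method to settle.

In general, a negative reaches no further than the range of forms that the test can detect.

**Exercise**

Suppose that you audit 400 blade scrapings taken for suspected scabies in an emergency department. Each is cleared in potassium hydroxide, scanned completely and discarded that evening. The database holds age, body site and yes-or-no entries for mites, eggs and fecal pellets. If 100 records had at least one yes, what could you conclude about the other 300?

**Solution**

The entries stand for a broad question but recognise only particular shapes, so evidence in any other shape can be stored as a no. The three fields are our scattering peak. Mites divided by the blade and shells broken at hatching are the sheets that fail to produce it. Writing "300 had no microscopic evidence" could therefore be false, and 25% may be too low. Unlike the fibrils, these specimens cannot be examined again.

Scabies scrapings frequently show fragments without whole mites or eggs, so ask the readers how they handled them. Unless they reliably counted them, write: "Mites, eggs or pellets were recorded in 25%, a lower bound on microscopically confirmable scabies. The remainder had none of these three recorded, and fragments were not recorded separately." For future slides, add defined fields for mite fragments (legs, mouthparts, body pieces) and eggshell fragments (split shells, halves, slivers, scraps).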